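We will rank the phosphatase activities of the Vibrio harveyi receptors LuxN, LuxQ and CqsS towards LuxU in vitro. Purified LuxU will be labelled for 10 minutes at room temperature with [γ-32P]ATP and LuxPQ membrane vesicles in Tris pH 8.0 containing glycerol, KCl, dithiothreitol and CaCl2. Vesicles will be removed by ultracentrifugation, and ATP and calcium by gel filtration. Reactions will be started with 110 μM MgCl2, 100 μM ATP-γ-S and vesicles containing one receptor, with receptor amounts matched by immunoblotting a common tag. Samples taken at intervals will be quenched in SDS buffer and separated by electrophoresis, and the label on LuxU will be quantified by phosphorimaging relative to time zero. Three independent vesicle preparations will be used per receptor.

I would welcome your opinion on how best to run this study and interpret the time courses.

Let's follow the label. It starts on LuxU's histidine, passes back to the receptor's receiver aspartate and leaves as phosphate. We have removed the labelling kinase and radioactive ATP, so relabelling should be negligible and the decay should be interpretable.

Could LuxU lose label without the receptor? Phosphohistidine is fairly stable at pH 8, so background loss should matter only for a very weak receptor. We can measure it with buffer alone and with receptor-free vesicles, matching total membrane across reactions. We'll keep quenched samples unheated and away from acid.

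Could label simply move onto the receptor? That matters if receptor is comparable in amount to labelled LuxU. With LuxU in excess it should be minor, and we can inspect the receptor band on the same gel and check phosphate release by thin-layer chromatography.

Then there's magnesium. ATP-γ-S binds some of our 110 μM, leaving very roughly 50 μM free. That may be below saturation for the receiver domains, slowing the reactions without stopping them. It would reverse the ranking only if their affinities differed enough to outweigh their activity differences, so one comparison at millimolar magnesium is worthwhile if rates are close.

We can run the study essentially as planned. Let's use one LuxU batch per comparison, sample densely early on, fit decay constants, subtract the receptor-free rate and divide by receptor amount, checking that doubling the vesicles doubles the corrected rate. Faster corrected decay then means greater phosphatase activity towards LuxU under these conditions, and we should state whether LuxQ was assayed with LuxP.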